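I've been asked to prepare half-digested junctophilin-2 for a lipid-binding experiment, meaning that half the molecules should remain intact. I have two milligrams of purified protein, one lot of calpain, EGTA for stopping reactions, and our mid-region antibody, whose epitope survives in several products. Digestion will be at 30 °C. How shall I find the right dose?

Overshooting while samples wait isn't much of a risk, since EGTA removes the calcium that calpain needs. But recognising “half” could mean weighing a parent against its products, and any readout that sees them unequally will put the midpoint in the wrong place.

My handiest readout would be a blot. With junctophilin-2, a mid-region antibody can show large forms strongly and shorter ones faintly, although they are denatured and contain its entire epitope. The reason is unknown. If ours does that, and some of the large first product has already been cut into shorter pieces, I could keep adding calpain until the bands balanced and hand over an overdigested preparation. An N-terminal antibody can lean the other way, so swapping is no cure.

I can't take blot shares as molecular shares without an independent measurement. I'll try 0.01, 0.1, 1 and 10 U/ml calpain beside an undigested sample, and both stain and blot each. Coomassie intensity divided by sequence-calculated mass gives approximate moles, once mass spectrometry has identified the bands. I'll then narrow the dose until the stained intact band is half that of the undigested control.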